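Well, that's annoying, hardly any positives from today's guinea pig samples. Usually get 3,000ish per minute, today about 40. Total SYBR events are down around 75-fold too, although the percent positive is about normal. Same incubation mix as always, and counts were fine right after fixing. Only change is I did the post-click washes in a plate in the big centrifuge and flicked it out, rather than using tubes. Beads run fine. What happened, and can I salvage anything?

You almost certainly flicked the cells out. Totals and positives fell equally, so labeling worked, but plate rotors often spin too gently to pellet bacteria firmly.

1. Re-click any leftover fixed sample and wash in tubes, which is your best rescue.
2. Otherwise, rinse the wells, combine each rinse with its sample and acquire it all. Ten minutes gives about 400 positives, or roughly 5% relative counting error. Run a buffer blank, and treat percentages as provisional because losses may be selective. Absolute counts are lost.
3. Next time, use tubes at about 10,000 × g for five minutes, or V-bottom plates at 3,000 to 4,000 × g for 15 minutes if rated for it. Pipette off the supernatant, leaving 20 to 30 µL, and keep it until you've checked counts.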